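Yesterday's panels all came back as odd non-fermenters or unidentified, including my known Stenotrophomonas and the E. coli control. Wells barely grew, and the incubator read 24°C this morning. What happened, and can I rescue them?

The cold incubator is almost certainly to blame. Overnight panels need about 35°C, and at 24°C weak reactions read as negative, making even E. coli look like a non-fermenter. Rewarming won't give valid results, so void the run, including any MICs, and repeat it.

- Check the power, set point, door and temperature log, and review anything else incubated there.
- Use an incubator holding 35°C on an independent thermometer.
- Set up new panels from pure 18 to 24 hour cultures. If your plates were also in the cold, subculture today and inoculate tomorrow.
- Include the E. coli and Stenotrophomonas again. If they still fail, check the inoculum and panel lot.

Send anything urgent for MALDI-TOF, if available, and leave a min/max thermometer in overnight.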